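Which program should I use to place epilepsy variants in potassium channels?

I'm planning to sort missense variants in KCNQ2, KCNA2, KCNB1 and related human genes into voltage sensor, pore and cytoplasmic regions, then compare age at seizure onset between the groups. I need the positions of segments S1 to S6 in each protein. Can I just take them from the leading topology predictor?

Start with the Swiss-Prot annotations, matched to your isoforms and checked against available structures. Fill gaps with CCTOP, which constrains a consensus with experimental evidence. Missing one segment would shift the labels of those after it.

A leading general score can hide family-specific errors. Human GPCRs are the known example, where some good predictors miscount around half the sequences in one particular set. That doesn't establish a problem in channels, but it warrants checking, and you need to do so yourself because labs obtain conflicting rankings.

If you want a single program, put three or four through your pipeline on about 50 full-length channels with well-supported counts, covering the big subfamilies. Expect six crossings per subunit, excluding the re-entrant pore loop. Accept a tool for counting at about 90% correct or above, provided no subfamily lags, and inspect odd counts. Below that, review settings, trimming and parsing, and drop it if errors remain.

Your three named genes are already curated, so map their variants from those entries.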